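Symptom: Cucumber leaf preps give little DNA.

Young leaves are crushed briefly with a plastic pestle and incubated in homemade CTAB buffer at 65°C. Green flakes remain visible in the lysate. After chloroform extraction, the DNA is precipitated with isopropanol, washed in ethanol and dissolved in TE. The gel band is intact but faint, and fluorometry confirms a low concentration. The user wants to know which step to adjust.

Grind the leaves to a fine powder while frozen, then lyse at 65°C as usual. Visible flakes suggest that much of the DNA is still inside unbroken cells.

Heat can reduce recovery from young eudicot crop leaves in the CTAB-based Norgen column kit, possibly by releasing substances that impair binding to silica. This prep collects DNA by precipitation, so there is no column binding to impair and that reason for cooler lysis does not apply. Complete the normal protocol, take care not to lose the pellet, and measure again.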